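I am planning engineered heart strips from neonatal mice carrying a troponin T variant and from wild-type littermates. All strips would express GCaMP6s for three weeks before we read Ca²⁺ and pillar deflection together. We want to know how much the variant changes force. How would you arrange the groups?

Labelling every strip is customary, but assumes that the sensor affects both genotypes equally. Sustained GCaMP6f partly rescues human PLN p.Arg14del tissues, which is reason to check your mouse model.

Split both genotypes into untransduced, dose-matched empty-virus and sensor groups across independent preparations. Under matched conditions, calculate R = mean variant force / mean wild-type force, then I = R(sensor) / R(empty virus).

Report untransduced force until empty virus demonstrably leaves R essentially unchanged and I's confidence interval, from a batch-adjusted genotype-by-virus interaction on log force, excludes a meaningful shift.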